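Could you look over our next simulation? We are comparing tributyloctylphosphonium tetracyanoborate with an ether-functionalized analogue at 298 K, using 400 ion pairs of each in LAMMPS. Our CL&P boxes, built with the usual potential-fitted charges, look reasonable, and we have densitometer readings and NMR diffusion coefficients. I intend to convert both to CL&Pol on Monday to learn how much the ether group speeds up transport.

Replace the anion charges before converting. Once polarized, CHELPG tetracyanoborate can cluster, making diffusion about four to seven times too slow while your ether trend still looks right.

Run an atomic dipole moment corrected Hirshfeld (ADCH) analysis on the optimized anion in Multiwfn. Symmetrize the charges, make them total −1, and enter them before generating Drudes. Scale Lennard-Jones well depths between cations and anions only, since including like-ion pairs can make diffusion ten to twenty times too fast. This recipe has limited validation, so test each liquid against your absolute densities and diffusion coefficients.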